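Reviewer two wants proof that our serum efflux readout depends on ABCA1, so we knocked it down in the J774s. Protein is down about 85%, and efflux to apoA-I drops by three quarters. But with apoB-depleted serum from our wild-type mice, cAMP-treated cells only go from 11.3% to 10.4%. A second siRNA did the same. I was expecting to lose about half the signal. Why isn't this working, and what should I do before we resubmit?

Your knockdown is working, and the likeliest explanation is that most efflux to this serum doesn't go through ABCA1. Two siRNAs agree, and the apoA-I result shows a real loss of function. Wild-type mouse serum is rich in mature HDL, which accepts cholesterol through diffusion, SR-BI and ABCG1, whereas ABCA1 needs lipid-poor apoA-I and very small particles, which may be scarcer in mice. Expecting half is more reasonable for human serum. If your 0.9-point drop represents three quarters of the ABCA1 contribution, that contribution is about 1.2 points, or a tenth of the total, which is about what I'd expect.

Check this in your wells without cAMP. If serum gives around 10% there, the induced component was always small and the knockdown removed most of it. In the less likely event that it gives nearer 6%, a large induced component has survived, so either residual ABCA1 is sufficient or cAMP is affecting another pathway. In that case, confirm the knockdown after cAMP treatment on the assay day, and try probucol (10 to 20 µM for two hours beforehand) or knockout macrophages.

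For the resubmission, run control and both ABCA1 siRNAs, each with and without cAMP, against no acceptor, apoA-I and your serum. Use triplicates in at least three independent experiments, and test whether knockdown reduces the cAMP increment. You may need more replicates, since triplicates with a standard deviation of 0.5 points leave a standard error of about 0.4 on that increment. Include roughly 0.5, 1 and 2.8% serum over four hours, since lower concentrations may favour the ABCA1 component. ApoB-depleted human serum is a useful positive control. Above all, include pools from each experimental group, because the difference between your groups could depend on ABCA1 even if most of the total doesn't.

If that difference disappears with knockdown, you have the evidence the reviewer wants. If it persists, or the increment is too small to measure reliably, call the readout "cholesterol efflux capacity of apoB-depleted serum", remove the ABCA1 claim and show the knockdown data, with apoA-I as the validation. Should the paper need an ABCA1-specific measurement, inducible ABCA1-expressing BHK cells usually give a wider window. I wouldn't spend time on a third siRNA.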